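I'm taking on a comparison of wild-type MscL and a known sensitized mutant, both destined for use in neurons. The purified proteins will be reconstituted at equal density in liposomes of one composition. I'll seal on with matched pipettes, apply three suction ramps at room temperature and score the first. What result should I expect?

Relying on the first pull gives me pause, since anything that temporarily braces a membrane can obscure how easily its channels open. On neurons, early partial responses can make these variants look equivalent until repeated suction produces full ones. The probable reason is cytoskeletal resistance that wanes over successive cycles.

That requires some cellular structure to take up the load, however, and my preparation contains only lipid and purified channel. With no cytoskeleton or other cell material to loosen, suction tensions the bilayer from the outset. I therefore expect the mutant to open at lower suction than wild type on the first ramp. I'll keep the three-ramp plan and compare thresholds across independent patches.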